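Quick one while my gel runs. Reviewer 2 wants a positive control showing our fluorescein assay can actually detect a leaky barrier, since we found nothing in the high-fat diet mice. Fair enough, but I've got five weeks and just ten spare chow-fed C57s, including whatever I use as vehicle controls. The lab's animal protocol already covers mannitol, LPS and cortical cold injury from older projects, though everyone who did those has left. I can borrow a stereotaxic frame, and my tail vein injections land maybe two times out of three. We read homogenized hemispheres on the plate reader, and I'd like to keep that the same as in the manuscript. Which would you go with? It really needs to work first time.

I'd use cortical cold injury. It gives a large, reliable leak and is easy to learn. Mannitol depends on good vascular delivery and tight timing, while LPS leak is modest and variable.

1. Allocate two mice to a pilot, four to injury and four to sham. Practise on carcasses first, and ask your vet to supervise the first surgery.
2. Under isoflurane with analgesia, expose the skull in the frame. Hold a liquid nitrogen cooled metal probe, about 3 mm across, on dry parietal bone for 30 to 60 seconds, as your protocol allows. Shams get a room temperature probe.
3. At 24 hours, give fluorescein and perfuse exactly as in the manuscript. If that means tail vein dosing, borrow a skilled injector.
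4. Read the hemispheres separately, comparing injured with contralateral and sham tissue.

The main risk is diluting a focal lesion across a whole hemisphere, so take both pilot mice through to the plate reader in the first two weeks. If the signal is weak, use a wider probe or longer contact. Recool the probe fully between mice, and photograph each brain under blue light before homogenizing, which gives the reviewer a visible lesion alongside the numbers.

If surgery falls through, try LPS at 2 mg/kg i.p. one hour after lights-off on two consecutive days, with tracer 24 hours after the second, since a single dose risks weak leak or deaths. Results vary between labs, so check it in your pilot mice first.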